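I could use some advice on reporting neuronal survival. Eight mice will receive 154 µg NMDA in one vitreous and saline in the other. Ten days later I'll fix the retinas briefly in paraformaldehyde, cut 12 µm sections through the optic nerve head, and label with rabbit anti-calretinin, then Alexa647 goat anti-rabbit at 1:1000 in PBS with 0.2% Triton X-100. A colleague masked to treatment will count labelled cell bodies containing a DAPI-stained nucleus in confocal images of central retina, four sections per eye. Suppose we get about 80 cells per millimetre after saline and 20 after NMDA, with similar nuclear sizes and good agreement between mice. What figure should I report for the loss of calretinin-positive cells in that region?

A fall from 80 to 20 cells per millimetre leaves one quarter, provided cells are counted equally efficiently in both eyes. Sections overcount nuclei because those cut at either surface are included. For nuclei roughly 7 µm across in a 12 µm section, the inflation can approach 1.6-fold, but similar nuclear sizes make it cancel in the ratio. Even a 1 µm difference would shift the estimated loss by only about one percentage point.

Antibody depletion or poor penetration could hide cells. However, a permeabilised 12 µm section is readily accessible, and a 1:1000 secondary, roughly 2 µg/ml, is ordinarily ample. Any shortage would tend to affect the antigen-rich control more and could hardly create a fourfold deficit after NMDA.

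The dose is very high: 154 µg is about 1 µmol, initially giving roughly 200 mM in a 5 µl vitreous. This far exceeds receptor saturation and could add osmotic injury, so the stated amount is worth confirming. That bears on how the cells were lost without invalidating the count. Inner retinal injury mainly thins the tissue, leaving retinal length a sound denominator.

The figure to report is about a 75% loss of calretinin-positive cells per millimetre of central retina at ten days, relative to saline-injected fellow eyes. It should be calculated for each mouse and given as the mean and confidence interval across the eight animals. No sectioning correction is needed.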